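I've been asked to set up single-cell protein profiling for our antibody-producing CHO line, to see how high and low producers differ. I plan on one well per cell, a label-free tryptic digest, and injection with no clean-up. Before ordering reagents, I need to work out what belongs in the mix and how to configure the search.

My instinct is to use just enzymes and detergent in buffer, but intact disulfides would hide peptides. In manual single-HeLa work, cysteine peptides are missed without reduction, while dithiothreitol (DTT), with no alkylation, uncovers them and boosts total precursors by about a fifth. I can't assume that for CHO cells, particularly as labs' results disagree, so I'll compare identifications against DTT-free wells. My digests will be acidified at the end, kept cold and searched with no modification on cysteine. I'm ordering DTT and writing 250 µM into the recipe.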